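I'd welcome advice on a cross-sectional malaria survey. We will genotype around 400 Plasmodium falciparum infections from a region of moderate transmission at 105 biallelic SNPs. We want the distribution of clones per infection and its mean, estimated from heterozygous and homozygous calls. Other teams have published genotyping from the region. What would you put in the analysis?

Set a locally realistic upper limit on clone number before you run anything. In THE REAL McCOIL's categorical method this is maxCOI. Keep the starting value inside the limit and record both for the paper.

A roomy limit seems harmless, yet it changes the answers. At 20, with the default start of 15, simulated low-transmission falciparum data yield some estimates in the teens for single-clone samples lacking any heterozygous call. Large overestimates of simple infections occur at moderate transmission too, and at both levels a limit matching the true maximum beats 20 for accuracy.

Since your maximum is unknown, try the highest multiplicity those other teams report. It isn't established that a limit picked this way helps, and going too low would cut off real complex infections.

Check the final run by tabulating estimates against heterozygous calls per sample. Infections without any belong at about 1. If some are far higher, even pressed against your reduced limit, identify them as probable artifacts when you present the distribution and mean.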